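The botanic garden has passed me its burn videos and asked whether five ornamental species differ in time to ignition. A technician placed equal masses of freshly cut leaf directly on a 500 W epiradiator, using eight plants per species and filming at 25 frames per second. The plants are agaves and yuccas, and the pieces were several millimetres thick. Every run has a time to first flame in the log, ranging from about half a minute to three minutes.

Even the quickest of these thick, moist pieces took about half a minute to flame. That is hundreds of frames, and far longer than it takes to set a sample down.

Contact with the disc causes trouble when fuel is as fine as grass and ignites as it lands. The times then bunch near zero, and the sample has to be lifted onto mesh to reduce the heating. Here the leaves warm slowly enough on the disc itself, and a fraction of a second of handling hardly matters. Every piece also flamed, so there are no failures to account for. I have no reason to ask for new burns.

I will use the times as recorded, with each plant as a replicate. After plotting them by species, I will run a one-way analysis of variance, taking logarithms if the spread grows with the mean, and give Tukey intervals for the differences. My report will describe these as delays for fresh leaf pieces in contact with the disc, without extending them to whole plants.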